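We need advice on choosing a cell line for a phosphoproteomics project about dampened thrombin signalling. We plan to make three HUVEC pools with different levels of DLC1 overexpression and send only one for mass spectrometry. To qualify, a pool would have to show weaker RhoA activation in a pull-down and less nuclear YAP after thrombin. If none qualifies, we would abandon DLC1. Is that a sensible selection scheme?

That scheme could discard every working pool. HUVECs overexpressing DLC1 lose the basal-membrane Rho response to thrombin, but their bulk lysates still show RhoA activation and their YAP still enters the nucleus.

Qualify the pools by watching that membrane. Introduce dT-2xrGBD, a relocating active-Rho sensor, at low abundance, and include control and GAP-dead R677E cells. Take total internal reflection fluorescence (TIRF) images of expressing cells every 10 seconds for 15 minutes, adding thrombin at minute 3. Follow the cell outlines and express the signal 2 minutes after addition relative to each cell's starting level. Run vehicle and an inert membrane marker too. A working pool lacks the roughly 50% increase seen in controls.

Mass spectrometry also averages over the culture, so count expressing cells and sort any patchy pool. Then repeat imaging and pull-down side by side at one time point. Inhibition on that blot would qualify it for routine checks of sorted cells.

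Submit the most uniformly expressing pool that passes TIRF, together with its R677E counterpart.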